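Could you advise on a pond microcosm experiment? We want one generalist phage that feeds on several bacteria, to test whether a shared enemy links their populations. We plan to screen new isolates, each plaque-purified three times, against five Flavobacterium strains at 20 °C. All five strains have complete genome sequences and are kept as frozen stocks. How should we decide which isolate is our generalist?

Misidentified hosts would be the usual objection, but complete genomes take care of that.

Notice instead that you will be choosing the sample that does the most things. A screen for breadth can favour mixtures, since their members' abilities add together. Your winning tube might contain two phages with different, overlapping diets. You would then model one shared predator where there are two, and could explain the population changes by a link that doesn't exist.

A stock can still contain two unrelated phages after three rounds of plaque picking, so regard each host list as a property of the tube. Shortlist by plating, then sequence those very stocks, assemble de novo, and look at every contig with good coverage. Use electron microscopy to see whether intact particles fall into more than one size group. With two genomes and clearly unequal tails, the longer tape measure gene probably belongs to the longer-tailed particle. Finally, run genome-specific PCR on plaques from every susceptible strain, including uninfected lawn as a control. Choose an isolate with one genome, one particle type and matching plaques on all its hosts.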